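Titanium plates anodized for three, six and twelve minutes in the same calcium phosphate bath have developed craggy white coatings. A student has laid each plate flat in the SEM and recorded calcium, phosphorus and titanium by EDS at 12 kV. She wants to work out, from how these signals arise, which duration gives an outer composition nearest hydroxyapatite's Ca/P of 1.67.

EDS quantification assumes flat, homogeneous material. Her plates are rough and probably layered, so X-ray escape paths vary and depths can blend. Face-on ratios can run up to about 0.5 above sectioned ones, reordering the candidates.

Restoring flatness and separating depths therefore requires polished cross-sections. Run at least three line scans across each coating. Over the outermost 2 µm, excluding resin, voids and the inner layer, calculate:

Ca/P = mean Ca atomic percent / mean P atomic percent.

Rank the averaged ratios by closeness to 1.67. Absolute accuracy remains unproven, so check against diffraction.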